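Dear student,

Finding no homogentisate in a brown bacterial culture, a hasty reader would rule out pyomelanin, the pigment made from it. But this precursor can peak at the first hint of colour and nearly vanish as darkening continues, probably because it oxidises quickly. The informative sample is the barely tinted one.

More generally, an absence late in a process says little about its beginning, because the intervening chemistry can consume the evidence.

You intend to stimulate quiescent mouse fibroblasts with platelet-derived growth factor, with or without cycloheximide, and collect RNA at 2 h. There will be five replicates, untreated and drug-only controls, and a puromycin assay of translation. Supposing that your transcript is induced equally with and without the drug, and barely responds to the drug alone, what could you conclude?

You too would be arguing from something missing at the end of an unobserved stretch, during which it could have come and gone. Your brown culture is the 2 h sample, and your missing precursor is inhibition. Cycloheximide activates stress kinases and prevents synthesis of feedback repressors, which probably allows lagging RNA to recover. You might therefore call a protein-dependent response immediate early.

In cardiomyocytes given endothelin-1, some transcripts that look resistant at 2 h are inhibited by 20–80% at 1 h, despite little effect of the drug alone. In fibroblasts this is only a suspicion, but your controls cannot dismiss it. Write "cycloheximide-resistant at 2 h, class unresolved". Having no colour to guide you, find the first rise by sampling at 0.5, 1, 2 and 4 h, and repeat all four conditions there. Inhibition staying below 20% would support immediate early, whereas an early loss of 20–80% would mean probable second phase.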